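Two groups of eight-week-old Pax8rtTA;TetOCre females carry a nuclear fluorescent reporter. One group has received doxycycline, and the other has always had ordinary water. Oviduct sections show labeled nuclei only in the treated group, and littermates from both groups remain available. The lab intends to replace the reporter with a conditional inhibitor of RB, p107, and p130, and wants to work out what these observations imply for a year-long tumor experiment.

Start with what a label records. Recombination is permanent and inherited, so labeling in an untreated tissue reflects accumulated uninduced Cre activity. A Cre transgene can be active independently of its intended driver, so a zero in oviduct sets no limit elsewhere. In this line, thymic epithelium recombines without doxycycline.

Now substitute the cancer allele. Roughly, mutant burden equals the number of recombined cells multiplied by their subsequent expansion. A reporter estimates only the first factor. In thymic epithelium, RB family inactivation makes the second large by releasing E2F and raising Foxn1. The enlarged organ can fatally impair breathing within about two months.

It follows that sampling must cover tissues where the mutation drives growth as well as those expressing Pax8. Collect oviduct, ovary, and thymus from both groups, with untreated thymus as the decisive sample. Since thymocytes dominate that organ, stain sections for keratin and calculate:

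Leak fraction = labeled keratin-positive cells / all keratin-positive cells in untreated thymus.

Evidence across colonies is thin, so measure this yourself. If it exceeds zero, assess expansion by piloting the real genotype with and without doxycycline, comparing thymus weight and histology against Cre-negative littermates.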